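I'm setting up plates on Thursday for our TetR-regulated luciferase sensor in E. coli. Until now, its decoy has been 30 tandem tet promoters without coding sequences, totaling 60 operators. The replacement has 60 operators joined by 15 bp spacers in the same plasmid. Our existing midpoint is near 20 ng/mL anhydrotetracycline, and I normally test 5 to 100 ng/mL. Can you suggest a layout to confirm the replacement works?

Extend the titration well below 5 ng/mL, because your replacement should be the stronger decoy. Operators freed from promoters hold TetR better at the same count, even if those promoters drove no gene. Your usual range could miss the rise.

Run twofold dilutions from 100 to about 0.1 ng/mL, plus zero, for both arrays and empty vector. Anticipate brighter uninduced wells, reduced fold induction and a lower midpoint. The supporting evidence is slim, so let this plate determine how much. If you need the former behavior, use fewer operators.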